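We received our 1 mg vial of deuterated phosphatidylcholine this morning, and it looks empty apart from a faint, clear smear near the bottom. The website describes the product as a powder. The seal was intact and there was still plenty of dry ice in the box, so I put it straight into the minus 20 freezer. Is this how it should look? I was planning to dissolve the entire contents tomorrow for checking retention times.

Yes, that is normal. One milligram is very little, and phosphatidylcholine often forms a clear film or waxy smear even when sold as a powder. The shipment sounds fine, and minus 20 is the right place for it.

Tomorrow, let the vial reach room temperature before opening, since the lipid takes up moisture. Add 1 mL of methanol or 1:1 chloroform and methanol directly with a glass syringe, for a nominal 1 mg/mL. Rinse the walls, vortex, and sonicate briefly if any film remains.

For retention times, dilute a little to about 1 µg/mL in your usual injection solvent. Keep the rest at minus 20 in glass with a PTFE-lined cap, under nitrogen if it is unsaturated, and mark the liquid level so you can spot evaporation.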